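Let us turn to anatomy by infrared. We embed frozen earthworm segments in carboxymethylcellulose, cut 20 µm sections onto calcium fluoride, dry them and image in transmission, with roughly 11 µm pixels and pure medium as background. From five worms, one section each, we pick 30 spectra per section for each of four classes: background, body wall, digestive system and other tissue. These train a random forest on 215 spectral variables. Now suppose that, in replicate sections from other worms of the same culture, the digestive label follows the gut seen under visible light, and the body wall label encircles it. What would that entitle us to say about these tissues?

We could say that the body wall and digestive system have infrared spectra distinct enough, and consistent enough between worms of this culture, for us to identify and map them without staining.

Each spectrum reflects the local mixture of protein, lipid, carbohydrate and other constituents, and we would expect a muscular wall to differ from the gut in that mixture. With 215 variables and only 600 training spectra, we might wonder whether the forest has merely learned noise or the quirks of five sections. But such rules would fail in a new animal, giving speckled labels or patches unrelated to anatomy. Our replicate worms played no part in training, and the forest classifies each pixel without knowing its position. It could hardly draw a gut where visible light shows one, and then put a ring of body wall around it, by fitting noise.

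Individual 11 µm pixels at boundaries may contain both tissues, but the overall maps reflect real, reproducible spectral differences between these regions.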